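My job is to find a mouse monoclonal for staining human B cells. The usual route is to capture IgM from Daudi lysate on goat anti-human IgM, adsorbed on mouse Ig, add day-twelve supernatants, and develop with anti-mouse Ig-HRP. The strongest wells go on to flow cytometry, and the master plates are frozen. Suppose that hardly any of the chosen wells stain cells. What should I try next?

The plate contains something that the cells lack, namely a second binding reagent, and my samples touch it directly. Whenever a supporting layer can hold the sample by itself, a screen selects for that interaction along with the intended one. Prior adsorption is no guarantee, because it depletes only reactivity to things well represented in the adsorbent.

My supporting layer is the goat serum, and mouse Ig adsorbents are mostly IgG. Antibodies to epitopes common to human and mouse μ chains probably survive the treatment. By choosing the strongest wells I could be collecting irrelevant IgMs, then blaming hidden epitopes for their failure while useful clones sit in the freezer.

Since adsorbed anti-human IgM can still catch mouse IgM, a high reading with this conjugate may say nothing beyond the antibody's class. I would first isotype the failures and repeat their ELISA without lysate, alongside an irrelevant mouse IgM. IgMs that need only the coat to give colour would support this explanation.

Next I would thaw the master plates and rescreen with two detectors, the existing conjugate and protein G-HRP, which does not report IgM. The protein G plates must be coated with F(ab')2 antibody, or the goat IgG itself will light up. Wells that need lysate and score with both go first to the cytometer, against IgM-positive and IgM-negative cells.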